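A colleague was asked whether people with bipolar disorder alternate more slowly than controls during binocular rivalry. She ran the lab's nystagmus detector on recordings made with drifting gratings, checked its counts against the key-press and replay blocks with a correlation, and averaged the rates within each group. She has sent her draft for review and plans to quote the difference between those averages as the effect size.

Most people would check the correlation first, too, but even 0.9 can conceal overcounted slow switchers and undercounted fast ones. Her difference probably understates the effect. She should regress detected rates on reference rates in each group, confirming with replay. The intercept estimates steady false alarms, and the slope estimates the fraction of switches caught. These could explain compression without selective loss of brief percepts. With shared errors, she should divide her difference by the slope. Otherwise, each group needs (rate − intercept)/slope. Since supporting evidence is sparse, she should verify this on held-out blocks.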